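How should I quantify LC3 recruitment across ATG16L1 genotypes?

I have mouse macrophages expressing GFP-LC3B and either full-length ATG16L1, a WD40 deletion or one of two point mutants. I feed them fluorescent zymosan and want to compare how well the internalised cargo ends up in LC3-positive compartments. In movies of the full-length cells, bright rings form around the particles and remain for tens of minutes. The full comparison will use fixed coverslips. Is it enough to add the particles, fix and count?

Most people would simply add the cargo, fix near the peak and count LC3-positive compartments, and that is right for your experiment.

It fails when cargo meets LC3 too briefly to be caught in a snapshot. Internalised IL-10RB appears to behave that way, so people pretreat with bafilomycin A1 to reveal its overlap with LC3. Your rings last tens of minutes, which gives fixation ample opportunity to catch them. Moreover, zymosan triggers LC3-associated phagocytosis, where lipidation depends on the V-ATPase. Bafilomycin would suppress the very signal you want. The reason is that established V-ATPase requirement, as WD40 dependence alone would not tell you how the drug will act.

Leave the cells untreated, synchronise uptake by briefly spinning the particles onto them, and pick a fixation time from your movies. Wash off free zymosan and exclude any that is merely stuck outside. For each cell, divide ringed phagosomes by all phagosomes, and show uptake separately. Once you have confirmed that the deletion falls well below full-length, place each mutant between them using (mutant − deletion)/(full-length − deletion).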